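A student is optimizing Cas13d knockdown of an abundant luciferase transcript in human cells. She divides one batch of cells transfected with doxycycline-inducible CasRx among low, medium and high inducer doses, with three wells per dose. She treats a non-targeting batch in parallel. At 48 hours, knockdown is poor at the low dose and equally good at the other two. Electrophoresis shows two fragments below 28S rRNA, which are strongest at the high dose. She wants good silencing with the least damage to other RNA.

**1. What is the usual way to read these traces, and when does it fail?**

The usual reading is that more rRNA fragmentation means more collateral cleavage. Its flaw is that fragmentation may also depend on how readily a particular enzyme attacks rRNA. DjCas13d can leave 28S whole while altering hundreds of genes, whereas the generally cleaner hfCas13d sometimes fragments it. Between orthologs, the traces should neither rank nor disqualify candidates. Such enzymes are compared by how much untargeted reporter signal remains with a targeting guide, relative to each enzyme's own non-targeting control.

**2. Does that flaw affect her experiment?**

It does not, because every well expresses CasRx. The targeting wells also share their guide, target and cell type. Doxycycline changes how much enzyme is made without changing which substrates that enzyme prefers. Since CasRx is known to produce these fragments, their increase with dose can reasonably be read as increasing collateral activity. Her existing traces suit her question.

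**3. How should she choose the dose?**

She should first check that the non-targeting samples have sharp rRNA peaks, since smearing there would suggest a handling problem. Next, she should integrate the two fragment peaks and the intact 28S peak, using the same boundaries in every trace. The cleaved fraction is the fragment area divided by the sum of the fragment and intact areas. She should not substitute the integrity number, which may look normal despite the fragments.

She then subtracts the mean non-targeting fraction at each dose and plots the result, with its replicate spread, against knockdown. The best dose is the one with the least cleavage among those that silence well enough. Here that is the medium dose, because the high dose adds cleavage without improving knockdown. This identifies her gentlest useful condition, although some collateral activity may remain.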